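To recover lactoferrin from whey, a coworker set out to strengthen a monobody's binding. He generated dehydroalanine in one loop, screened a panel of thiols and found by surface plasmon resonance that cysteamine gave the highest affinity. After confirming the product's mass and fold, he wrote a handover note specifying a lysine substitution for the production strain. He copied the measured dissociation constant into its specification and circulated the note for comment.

The dissociation constant should come out of that specification, since it was measured on a different molecule. Cysteamine addition resembles a lysine substitution in charge and reach, but it also leaves some molecules with a D residue in the loop. Those molecules could be the better binders, or the treatment could have subtly reshaped the loop. His quality checks would detect neither, and a production strain would reproduce neither. Little is known about how often this matters or which explanation holds, but the handover should assume no gain and allow for weaker binding than the original monobody.

He should prepare a small lot of the lysine protein and carry an aliquot through the same reactions, to check for an effect of treatment alone. He should then run both samples, the original and the adduct over one lactoferrin surface at matched concentrations. If the untreated lysine protein reproduces the adduct's affinity and binding kinetics, the substitution can be approved. Pending that result, the note should specify the cysteine precursor, chemical modification and a binding test on each lot.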